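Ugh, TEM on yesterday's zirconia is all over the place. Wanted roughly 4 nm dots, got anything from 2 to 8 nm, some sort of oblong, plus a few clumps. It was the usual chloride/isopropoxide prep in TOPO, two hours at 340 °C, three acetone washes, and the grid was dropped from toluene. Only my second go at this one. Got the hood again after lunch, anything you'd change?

I'd keep the recipe and tighten up the drying. Moisture is my best bet, since TOPO is hygroscopic and partly hydrolyzed precursors nucleate unevenly. Degas the TOPO under vacuum at about 110 °C for an hour, cool it, and add the precursors without air exposure. Typical amounts are 2 mmol of isopropoxide and 2.5 mmol of chloride in 10 g. If the chloride is caked or the isopropoxide won't dissolve in dry toluene, switch bottles.

Next comes uneven mixing or heating. Get a clear melt before ramping, stir hard, and check 340 °C with a probe in the liquid, because a mantle reading can be well off. Insulate the upper flask and keep the two hours.

The clumps may just be drying artifacts, or three washes may have stripped some ligand. Try two washes, spin out anything insoluble in toluene, and make a more dilute grid.

Before lunch, look at yesterday's dispersion or run DLS. Clear liquid with a single small population points to the grid, while haze suggests real aggregation. Neither explains isolated 2 and 8 nm crystals.

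If today's batch is also broad, try a new or recrystallized lot of TOPO, as acidic impurities affect shape. Keep yesterday's too, since adding acetone until just cloudy and centrifuging will remove the largest particles.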